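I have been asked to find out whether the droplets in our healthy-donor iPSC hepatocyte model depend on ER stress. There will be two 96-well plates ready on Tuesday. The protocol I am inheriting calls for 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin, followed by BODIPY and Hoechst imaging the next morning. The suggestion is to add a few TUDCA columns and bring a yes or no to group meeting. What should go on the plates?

The 200 µM palmitate is what catches my eye. That dose makes plenty of fat, but in the iPSC-derived line where this is established, it also wipes out TUDCA rescue while leaving the cells alive. TUDCA lowers lipid there at 0–50 µM, and the effect is fading by 100 µM. With the inherited recipe I could announce a false no.

Could I just subtract the background? No, because fatty acids alone supply only about half the high-load signal, which leaves plenty for TUDCA to act on. Perhaps the combined stress swamps the chaperone, or perhaps TUDCA slightly slows fatty acid uptake and excess palmitate overrides that. Neither idea has been tested, and my layout is the same under both.

First, I'll make 0 and 50 µM palmitate my main conditions, keeping 200 µM alongside because our donor's threshold could differ. Each gets 25 µM oleate and 1 µM thapsigargin. The oleate stays because thapsigargin produces little lipid without it. I can live with a third to a half of the usual signal.

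Second, 500 µM TUDCA or vehicle goes on ahead of each cocktail.

Third, each load gets its own fatty-acid-only wells, so I can see how much thapsigargin adds. I also need carrier and thapsigargin-only wells, with identical albumin everywhere.

Fourth, I'll image at 18 hours for lipid per cell and nuclear counts. The second plate can supply RNA at 4 hours.

If rescue is clear at 200 µM, we keep our recipe. If it appears only lower down, I have shown masking without explaining it, and we move to the low loads. If it appears nowhere, I'll confirm that thapsigargin added lipid and TUDCA reduced CHOP mRNA before interpreting anything.

Rescue alone won't earn a yes. I'll order pathway siRNAs now, and call the droplets ER stress dependent only if knockdown cuts both lipid and stress markers too.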